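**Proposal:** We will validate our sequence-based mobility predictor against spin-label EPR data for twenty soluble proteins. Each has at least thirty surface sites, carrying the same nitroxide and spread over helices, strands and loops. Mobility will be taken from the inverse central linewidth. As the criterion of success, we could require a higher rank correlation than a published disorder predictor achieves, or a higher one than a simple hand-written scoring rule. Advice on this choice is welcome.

**Review:** The sites span categories that probably differ in mobility and can be guessed cheaply. In that circumstance, a correlation rewards recognition of the category as readily as real insight, and a comparator is useful only if it shows what recognition alone earns.

Labels on loops tend to be more mobile than those on regular structure. A disorder predictor may capture this only loosely, so you could win by being a better loop finder and announce a flexibility predictor. Against NMR ensembles, disorder predictors can fail to do clearly better than a loop finder, and I would suspect the same with EPR.

Choose the simple rule, and make it coil above strand above helix, scored 3, 2 and 1 from PSIPRED. That order comes from NMR, so compare all six on training proteins and fix your choice before testing. Calculate Spearman correlations per protein with averaged ties, and require a positive median difference supported by a Wilcoxon signed-rank test. Keep the disorder predictor as a secondary comparison. Please also score a structure-based simulator to show what is attainable. It reaches roughly 0.7 against NMR ensembles, and side-chain motion may lower that here.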